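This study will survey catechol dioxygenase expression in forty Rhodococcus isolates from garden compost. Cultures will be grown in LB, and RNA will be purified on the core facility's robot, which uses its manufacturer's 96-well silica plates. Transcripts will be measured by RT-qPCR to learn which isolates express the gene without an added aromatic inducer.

We will lyse enzymatically, incubating 10 mg wet pellets in 100 µL of 40 mg/mL lysozyme (37 °C, 1 h). Paired with RNA Solo columns, this nearly always yields visible rRNA bands from Rhodococcus, whereas steel-bead beating mostly fails.

That success may not transfer to the robot's plates, so three independent cultures will go through first and be examined on a gel. Sufficient RNA with 23S:16S ratios above 1 will qualify the robot for the survey. Otherwise, we will switch to RNA Solo and repeat the pilot before processing the collection.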